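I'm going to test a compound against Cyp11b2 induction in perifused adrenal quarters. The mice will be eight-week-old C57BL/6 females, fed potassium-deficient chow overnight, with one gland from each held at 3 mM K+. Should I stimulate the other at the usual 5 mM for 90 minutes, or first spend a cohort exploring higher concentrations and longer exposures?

Variation in resting expression might worry you, but each mouse supplies its own baseline. The choice really turns on adopting a stock stimulus for isolated tissue. Conditions that work for one set of donors may do nothing for another, and then an active compound has no effect to reveal. That is the danger with male adrenal fragments, which on present, limited evidence don't induce Cyp11b2 under these conditions. For them, you would need to search for a working stimulus.

Your mice, however, are females, and their strain, age and diet match the conditions in which the transcript roughly doubles. Save the extra cohort. Equilibrate at 3 mM for 30 minutes, give compound or vehicle for 60, and then stimulate at 5 mM for 90 minutes with treatment continuing.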